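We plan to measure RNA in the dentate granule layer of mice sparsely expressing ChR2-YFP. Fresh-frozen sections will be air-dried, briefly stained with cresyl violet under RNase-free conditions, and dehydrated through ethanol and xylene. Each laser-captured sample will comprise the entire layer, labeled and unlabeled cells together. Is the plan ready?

Staining an already labeled specimen can signal an assumption that processing erases the label. Often enough survives, just as some alkaline DNA extracts, for unknown reasons, still suit sequencing methods that need the paired strands alkali separates.

Indeed, multipass fusions such as ChR2-YFP outline somata and dendrites after drying and solvents, probably through anchoring. Soluble tdTomato or EGFP needs fresh embedding and sections kept frozen until rapid dehydration to mark even somata. Overlooking this costs information when individual cells must be chosen.

Here, however, the whole layer is wanted. Surviving fluorescence could not move the cutting line, which the stain shows clearly. Run the plan as written, tracing the stained boundary and lysing the captured tissue promptly.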